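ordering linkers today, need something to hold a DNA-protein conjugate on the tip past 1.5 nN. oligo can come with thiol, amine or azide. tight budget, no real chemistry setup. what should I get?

Get the azide oligo and silane-PEG-DBCO, around 2 to 5 kDa, in the smallest pack. This gives a covalent link to an uncoated silicon or silicon nitride tip, with no copper or reduction step. Expect some losses, since even covalent anchors start failing around 1.5 to 2 nN.

1. Clean the tips with UV-ozone or plasma for 10 to 15 minutes if you can borrow either, keeping plasma gentle.
2. Soak them for 1 to 2 hours in fresh linker at about 1 to 2 mg/mL in 95% ethanol, then rinse with ethanol and water.
3. Incubate them overnight at 4 °C in a drop of roughly 1 µM conjugate, then rinse. Use buffer without sodium azide, which consumes DBCO.

If your DNA-protein junction already uses click chemistry, or DBCO is too expensive, order the thiol oligo and silane-PEG-maleimide. Reduce with TCEP, desalt and couple at pH 7, then soak at pH 8.5 to 9 for several hours if your protein tolerates it. A fresh maleimide-thiol adduct may fail below your target, and opening its ring this way should strengthen it, but check with a few pilot pulls. With either oligo, treat any maleimide at the DNA-protein junction or surface too. Skip gold-thiol, which is marginal at your force, and biotin-streptavidin, which is far too weak.

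Before ordering, check that the azide and protein sit on the same continuous strand, because a duplex holding them together will separate at around 65 pN or less. Store the linker dry at −20 °C and warm it before opening.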